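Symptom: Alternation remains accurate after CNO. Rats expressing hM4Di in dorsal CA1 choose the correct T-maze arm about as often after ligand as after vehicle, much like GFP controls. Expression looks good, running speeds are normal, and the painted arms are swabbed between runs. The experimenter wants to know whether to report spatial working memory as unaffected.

Possible cause: Swabbing leaves paint flaws and floor texture, which can guide an impaired rat to the correct arm.

Remedy: Make all intramaze cues unreliable before concluding anything. Using a symmetrical cross maze, add trials with an unpredictable 90° or 180° turn, either way, between sample and choice. Keep the start at room south and the barrier at north, and reward the room location opposite the sample. Pretrain this for at least four drug-free sessions. Retest both groups under ligand and vehicle on stationary and rotated versions, matching delay and handling.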